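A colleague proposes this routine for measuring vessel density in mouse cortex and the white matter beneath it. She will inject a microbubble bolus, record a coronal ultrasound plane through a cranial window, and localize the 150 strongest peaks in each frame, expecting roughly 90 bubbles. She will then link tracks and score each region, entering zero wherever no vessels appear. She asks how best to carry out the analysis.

Before entering any zero, reprocess that recording with only the 150-peak cap lifted. In rabbit eyes, capped PALA can lose the whole retinal layer despite allowing more detections than the expected bubble count. In mouse brain, that is a risk to check. Coherent vessels emerging above an avascular region's background mean the cap concealed them. The uncapped map may be too noisy to score, so then measure with a complete, low-background brain pipeline that resolves both regions, copied intact before tuning. If lifting the cap leaves the densities unchanged, keep it.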